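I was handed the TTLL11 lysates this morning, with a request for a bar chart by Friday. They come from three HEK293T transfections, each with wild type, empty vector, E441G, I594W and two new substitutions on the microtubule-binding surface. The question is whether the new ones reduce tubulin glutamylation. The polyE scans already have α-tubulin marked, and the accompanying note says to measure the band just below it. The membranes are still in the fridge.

I can't assume that band is β. TTLL11 also modifies an unidentified protein between α and β in these cells, even when its microtubule binding is weakened, so I could score defective mutants as active. Subtracting E441G wouldn't remove a product of active enzyme.

I'll reprobe with anti-β in another channel and measure only the matching polyE band, rerunning if it merges with its neighbour. Then I'll divide by total tubulin, subtract empty vector and scale to wild type at similar expression. My check is I594W, which should lose β signal but keep the middle band.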